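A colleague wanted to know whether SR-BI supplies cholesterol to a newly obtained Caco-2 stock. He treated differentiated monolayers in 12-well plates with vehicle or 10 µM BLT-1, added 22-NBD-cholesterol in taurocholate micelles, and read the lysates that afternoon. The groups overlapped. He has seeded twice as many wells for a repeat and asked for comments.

Lysate fluorescence comes from all the probe that cells retain, whichever way it entered. An analogue that bypasses SR-BI can thus stay bright while the receptor is blocked. His overlap is what one should expect from NBD here, whereas the same treatment should remove upwards of 60% of a 21-methylpyrenyl-cholesterol signal. Doubling the wells would only sharpen an uninformative result.

The new plates should instead compare both analogues, each at 5 µM in 5 mM taurocholate micelles, with and without BLT-1. After washing with 2 mM taurocholate buffer and lysing in 0.5% SDS, he should read pyrene at 330/400 nm and NBD at 470/530 nm against lysate standards. A decrease confined to pyrene would support specific inhibition and supply the effect and variance for sizing the repeat.

This pattern rests on little evidence, and other groups' findings are mixed, so he must verify it in this stock. High-dose ezetimibe can suppress Caco-2 NBD uptake, and SR-BI knockout can reduce it in mouse macrophages. NBD qualifies as a passive comparator only after carrier, ezetimibe and knockdown checks.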